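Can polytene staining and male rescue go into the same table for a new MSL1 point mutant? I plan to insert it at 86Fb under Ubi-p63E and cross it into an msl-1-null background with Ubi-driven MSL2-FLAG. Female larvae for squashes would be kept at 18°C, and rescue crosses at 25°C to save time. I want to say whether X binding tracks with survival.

Check protein levels before drawing that connection. Although Ubi-p63E is called constitutive, adult null females carrying the wild-type version of your transgene pair have more MSL1 and more MSL2-FLAG at 18°C than at 25°C. That is the opposite of what GAL4/UAS users expect. It isn't established for your mutant, for larvae or for males, but you cannot count on equal amounts in them either.

Set up one cross and move half its egg collections to each temperature. For the squashes, compare salivary glands from female third instars of matching stage. Put twofold serial dilutions of both samples on one gel, stain total protein for loading, and probe for MSL1 and partners such as MSL2. If the lanes differ, confirm that with freshly reared animals. In both assays, give your wild-type control the mutant's copy number and temperature.

If the levels agree, make your table as intended. If they disagree in either direction, try squashes at 25°C first, and link binding to survival once the relationship holds at one temperature.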